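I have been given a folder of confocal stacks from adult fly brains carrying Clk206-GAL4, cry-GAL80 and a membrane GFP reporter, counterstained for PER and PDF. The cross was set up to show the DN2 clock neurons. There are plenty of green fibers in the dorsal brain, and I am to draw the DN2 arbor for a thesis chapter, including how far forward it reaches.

I can't call all that green DN2. Expressing CRY doesn't guarantee that a cell makes enough GAL80, and in this genotype s-LNvs and DN1as can stay labeled. Tracing everything would give DN2s their branches. Every Clk206 cell type therefore stays on my sheet until I see that it lacks GFP.

First I'll identify each brain's labeled somata by position and PER. CRY absence would be a poor test, since one DN2 can be weakly positive.

Then I'll trace the unwanted cells. The PDF-positive s-LNvs climb from the accessory medulla and end near the DN2 somata. DN1as branch in the posterior lateral horn and around the calyx, and descend beside the s-LNv tract, although that fiber often doesn't show.

What remains is provisionally DN2. I expect one branch across the dorsal midline and another curving toward the anterior optic tubercle. Inseparable overlaps stay unassigned.

Mixed labeling can suggest entry into the tubercle, whereas DN2 fibers stop short. Before drawing that endpoint, I need an independent, narrower driver whose labeled somata I have also checked.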